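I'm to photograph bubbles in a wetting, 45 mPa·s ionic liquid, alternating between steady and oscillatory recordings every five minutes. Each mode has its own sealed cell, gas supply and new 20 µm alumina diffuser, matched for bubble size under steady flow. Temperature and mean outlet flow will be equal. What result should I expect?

Going back and forth makes me pause, since a treatment that persists in the apparatus can spoil the next control. In liquids like this, a diffuser that has been oscillated gives steady bubbles about 25–45% smaller for half an hour or more, probably through liquid entering its pores. With a single diffuser, I'd need all my baselines first.

But the pulses have to reach the control's pores, and my steady diffuser sits in another cell on another supply. Only the photography alternates, so every baseline comes from ceramic that has never seen oscillation.

I expect clearly smaller oscillatory bubbles, perhaps by one to two thirds, with none of the gap hidden by carryover. I'll keep the five-minute schedule.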